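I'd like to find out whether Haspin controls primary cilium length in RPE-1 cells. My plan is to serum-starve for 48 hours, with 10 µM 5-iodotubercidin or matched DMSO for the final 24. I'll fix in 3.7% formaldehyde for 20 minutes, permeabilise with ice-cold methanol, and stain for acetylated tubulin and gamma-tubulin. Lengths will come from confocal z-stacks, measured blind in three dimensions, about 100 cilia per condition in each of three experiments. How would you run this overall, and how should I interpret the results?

Your imaging relies on cells that ciliate well and have clearly acetylated axonemes, and starved RPE-1 cells meet both conditions. The fixation is suitable, although adding ARL13B would guard against mistaking altered acetylation for altered length.

The inhibitor transfers less well. Its use against Haspin rests largely on short treatments of mitotic cells, where Haspin is highly active and phospho-T3 H3 gives a direct readout. You would be treating mostly quiescent cells for a day and measuring something sensitive to metabolism and signalling. 5-Iodotubercidin inhibits adenosine kinase at roughly tens of nanomolar, so 10 µM is hundreds of times higher. That can disturb adenosine and nucleotide balance, with possible effects on cAMP and AMPK signalling, and cAMP is an established regulator of cilium length. At this dose it also inhibits other kinases, including CLK and DYRK family members, and can activate p53. These effects could readily produce a length change as large as any due to Haspin, and DMSO controls for none of them.

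I would keep the starvation and imaging but make Haspin depletion, with wild-type and kinase-dead rescue, the main test, ideally inducing depletion after arrest. Add a lower-dose series, an unrelated Haspin inhibitor such as CHR-6494, and the adenosine kinase inhibitor ABT-702. Confirm Haspin inhibition in parallel mitotic cells, and score ciliation frequency and Ki-67. A change with your present design would show only that the drug affects cilia. Attribute it to Haspin if depletion reproduces it and only active Haspin rescues it. If it persists in cells lacking Haspin, it is off-target.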